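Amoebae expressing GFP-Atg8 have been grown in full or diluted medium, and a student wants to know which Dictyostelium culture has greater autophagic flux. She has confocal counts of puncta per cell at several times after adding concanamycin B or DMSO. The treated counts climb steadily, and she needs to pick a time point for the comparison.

Puncta accumulate when autophagic structures escape degradation and when the drug creates other labeled objects. At exposure t, drug minus vehicle therefore gives Δ(t) = A(t) + N(t), the autophagic and nonautophagic contributions. Wild type reveals only their sum, however linear its curve. In a matched atg1 knockout expressing the same reporter, A = 0, so Δ estimates N. Measure both strains in both media. Exposure must last until lysosomes are impaired and wild-type Δ is reproducibly positive, but end before knockout Δ leaves zero, even with inhibition incomplete.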